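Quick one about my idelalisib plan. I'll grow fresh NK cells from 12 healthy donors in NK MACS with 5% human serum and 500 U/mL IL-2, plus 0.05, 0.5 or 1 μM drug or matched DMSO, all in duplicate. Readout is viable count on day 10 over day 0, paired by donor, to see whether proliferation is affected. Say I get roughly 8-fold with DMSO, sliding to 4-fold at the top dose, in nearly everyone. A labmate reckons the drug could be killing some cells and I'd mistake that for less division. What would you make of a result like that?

Let's put the numbers up. Eightfold is three net doublings and fourfold is two, so we have one missing doubling to explain. Pairing cancels donor differences, and matched DMSO cancels the solvent. Background death cancels only if the drug leaves it unchanged.

How much extra death would we need? Roughly 7% a day, or half the cells early on. Your labmate is right that the counts alone can't exclude that, and dead cells disintegrate, so good viability on day 10 wouldn't settle it.

But how likely is it? At 1 μM or less, with serum binding some of the drug, we expect fairly selective PI3Kδ inhibition and little general toxicity. That dampens the growth signalling behind cell-cycle entry. PI3K also supports survival, but abundant IL-2 still supplies survival signals through STAT5. Some extra death is plausible, but it is less likely to explain most of the gap.

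So we'd conclude that idelalisib inhibits IL-2-driven NK expansion dose-dependently, halving the yield at 1 μM, most likely through reduced division. Your design supports the expansion claim as it stands. To claim division specifically, we'd add CellTrace dilution and annexin V staining around days 3 and 6 in a few donors.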